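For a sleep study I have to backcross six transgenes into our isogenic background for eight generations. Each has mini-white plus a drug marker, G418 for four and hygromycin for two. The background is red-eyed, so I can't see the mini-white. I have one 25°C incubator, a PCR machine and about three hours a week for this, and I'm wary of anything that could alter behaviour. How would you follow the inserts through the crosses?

I'd follow them by drug selection, then rear the experimental flies without drug. Allow about four months, with roughly an hour or two of work a week.

1. Test doses on your background and on heterozygous carriers. Start around 350 µg/ml G418 and 40 µg/ml hygromycin, plus half and double those, and choose the lowest that kills all non-carriers while sparing carriers. If Hsp70 drives the hygromycin marker, uninduced expression may not protect carriers, so test those lines with and without heat shock (37°C water bath, 30 minutes, days 1, 3, 5 and 7 after setup).
2. Cross transgenic males to background females first, which brings in the background's mitochondria. For autosomal inserts, use carrier sons for the next cross to eliminate the donor X and any white mutation.
3. Thereafter, cross five to ten virgin carriers to background males on drug food, because recombination occurs only in females. Run two vials per line and keep the previous generation as backup.
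4. Include a background-only vial with each food batch to confirm killing.
5. Confirm the inserts by PCR midway and at the end, checking that any X-linked lines have stopped producing white mutant sons.
6. Rear on plain food without heat shock for two generations before measuring sleep, following carriers by PCR, since antibiotics can affect development and gut microbes.

If a line selects poorly, or needs heat shocks you'd rather avoid, use single-female crosses on plain food and genotype the mothers after they lay. For the sleep assays, non-carrier siblings make the best controls, and you can genotype everyone after recording.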